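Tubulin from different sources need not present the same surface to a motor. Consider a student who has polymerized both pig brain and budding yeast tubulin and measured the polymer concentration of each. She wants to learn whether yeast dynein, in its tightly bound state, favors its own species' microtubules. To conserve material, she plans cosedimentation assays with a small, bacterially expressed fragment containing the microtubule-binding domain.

The fragment's conformation must be settled before the tubulins are compared. It is tempting to accept any soluble fusion spanning the binding site, but affinity depends on the register of the stalk helices. On seryl-tRNA synthetase (SRS), Dyn1 3019–3309 adopts the 85:82 register, whereas 3015–3309 behaves as weak 89:82. The longer fragment could yield smooth curves describing the wrong state.

Two designs provide strong binding. One discards the stalk and connects residues 3097–3220 directly to 23 residues of SRS's outgoing helix and 29 of its return helix. The other retains 3019–3309 and locks it with a K3077C/A3250C disulfide, which requires non-reducing buffers throughout.

The student should use one design for both polymers, vary excess polymerized tubulin T, and fit fraction bound = Bmax × T/(Kd + T). As a guide, the graft has a Kd around 1 µM, and 3015–3309 binds nearly an order of magnitude more weakly. This gap rests on limited evidence and may vary with tubulin source, so she should include the weak fusion on each polymer.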